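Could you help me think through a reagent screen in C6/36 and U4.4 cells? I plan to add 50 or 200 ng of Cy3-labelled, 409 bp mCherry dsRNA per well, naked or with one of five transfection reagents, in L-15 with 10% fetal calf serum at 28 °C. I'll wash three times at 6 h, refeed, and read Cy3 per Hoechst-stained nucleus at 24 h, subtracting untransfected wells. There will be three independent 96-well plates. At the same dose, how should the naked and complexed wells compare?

The complexed wells should generally give more Cy3 per nucleus than the naked wells in both lines, with the best reagents clearly ahead and a poor one perhaps barely above naked dsRNA. Expect more signal at 200 ng than at 50 ng, though not necessarily four times as much. The ranking of the five reagents will have to come from the screen and may differ between lines.

A 409 bp duplex is large and highly anionic, so it depends on relatively inefficient endocytosis, and much of it will leave with the washes. It is also exposed to nucleases in the medium. Cationic reagents condense and protect it, and help it bind to cells and enter in bulk.

The defective Dicer-2 response of C6/36 cells would matter for a knockdown assay, but it acts after entry, so it should not remove the advantage of complexing here. Compare each reagent with naked dsRNA within each line, dose and plate, treat the three plates as your replicates, and report the result as cell-associated Cy3.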